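When deleting large bacterial gene clusters with inducible Cas9, people usually keep the inducer below the level that stops growth and discard guides that yield nothing. But a short pulse far above that level recovers deletions from some guides that fail under long, mild induction. This holds at the myxovirescin cluster of Myxococcus xanthus with copper-inducible Cas9 and integrated homology arms, though the evidence rests on two guides and few deletion colonies. Rescue at other loci, in other species or with other inducers isn't established.

Continuous Cas9 induction nearly stops growth at around 35–45 µM copper, though the threshold in your editing strain could differ. Pulse above it anyway. Grow cells without copper, give them 200 µM for one generation, about 4 hours, and plate without copper.

Expect a rescued guide to give deletions in roughly 1–2% of colonies, where 48 hours at 25 µM turns up none. The likely reason is that the pulse supplies more Cas9 while avoiding prolonged damage. The cost in viability isn't established, so plate generously.

The usual approach still has a place. A good guide gives deletions in about one colony in ten under mild induction, and some guides fail even after a pulse and need replacing. For a replacement, start with spacers that have a strongly negative predicted free energy, around −49 kcal/mol in Primer Premier, and fit 5′-NVHNNBNHNNHNNNNNHHNB-3′ before a TGG PAM (N is any base, V excludes T, H excludes G and B excludes A). Success by this design is known from a single guide, and spacers with similar free energies can perform very differently. Distance from the cut to the homology arms may also matter, so try more than one position.

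In a new system, run a comparison before rejecting a guide. Split a preculture carrying that guide into uninduced, mildly induced and pulsed cultures. Count viable cells, screen about 300 colonies from each, and confirm deletions by PCR. Repeat the comparison, because a difference of a few colonies can be chance. This shows whether the pulse helps, whatever the mechanism. For the pulse, first try one generation at about five times the concentration that stops your strain's growth. That ratio is an untested starting point, so adjust it against survival and deletion frequency.

If too few cells survive, shorten the pulse or lower the dose. If the deletion fraction rises with enough survivors, keep the guide and adopt the pulse. If there are enough survivors but still no deletions, change the guide.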